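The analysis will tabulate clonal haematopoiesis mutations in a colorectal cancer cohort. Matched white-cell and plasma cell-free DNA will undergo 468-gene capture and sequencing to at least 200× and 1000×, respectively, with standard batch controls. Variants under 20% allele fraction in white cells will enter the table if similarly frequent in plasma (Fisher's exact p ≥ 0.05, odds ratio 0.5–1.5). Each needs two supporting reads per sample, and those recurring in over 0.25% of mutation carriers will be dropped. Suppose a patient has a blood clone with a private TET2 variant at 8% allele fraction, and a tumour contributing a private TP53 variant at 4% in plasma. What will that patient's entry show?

I'll start by counting reads at the minimum depths. TET2 gives about 16 of 200 in white cells. Most plasma DNA comes from blood cells, and a heterozygous TP53 variant at 4% implies roughly 8% tumour DNA, so I expect TET2 near 7.4% in plasma, or 74 of 1000 reads. That gives an odds ratio near one and no significant difference. Sampling noise of about four white-cell reads could push it outside the window, perhaps one time in ten, but it will usually pass.

Could the tumour variant slip in as well? TP53 gives about 40 plasma reads, and matching them would require roughly 2–3% in white cells, or at least four to six reads. That means around one cell in twenty being tumour-derived. Circulating tumour cells typically number a few at most per millilitre, against millions of leukocytes, and carried-over plasma DNA is similarly swamped. Sequencing error at roughly 0.1% supplies only 0.2 reads. TP53 should therefore fail both the two-read and similarity requirements.

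Neither private variant recurs, so the recurrence filter should not apply. I expect the entry to show TET2 alone, at about 8% in white cells and 7–8% in plasma, with TP53 correctly excluded.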